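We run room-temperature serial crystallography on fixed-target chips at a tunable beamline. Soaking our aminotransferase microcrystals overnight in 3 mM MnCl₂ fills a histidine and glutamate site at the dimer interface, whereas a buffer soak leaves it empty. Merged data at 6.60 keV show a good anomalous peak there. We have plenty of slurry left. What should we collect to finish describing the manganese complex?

Your priority is a pair of datasets straddling the zinc edge. Soaking exposes a site to trace metals just as co-crystallization does, and zinc generally binds these ligands more strongly than manganese. Neither your empty control nor your peak excludes a zinc majority.

Check fluorescence from both slurries with a beam near 12 keV. Then collect at 6.50, 6.60, 9.60 and 9.70 keV, plus pairs for other metals detected, such as 7.07 and 7.17 keV for iron. Since you cannot reuse one crystal, use one soaked batch and interleave the energies. Keep merging images until ordered sulfurs appear in each anomalous map, using the same phases and resolution throughout.

Express the site height relative to the average sulfur height, then multiply by 0.8 for the manganese pair or 0.4 for the zinc pair. Subtract the below-edge value from the above-edge value and divide by 3.4. This estimates each metal's occupancy, averaged over the batch.

Describe the complex as mixed if both edges respond. If the zinc pair is too noisy to decide, describe manganese as tentative.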